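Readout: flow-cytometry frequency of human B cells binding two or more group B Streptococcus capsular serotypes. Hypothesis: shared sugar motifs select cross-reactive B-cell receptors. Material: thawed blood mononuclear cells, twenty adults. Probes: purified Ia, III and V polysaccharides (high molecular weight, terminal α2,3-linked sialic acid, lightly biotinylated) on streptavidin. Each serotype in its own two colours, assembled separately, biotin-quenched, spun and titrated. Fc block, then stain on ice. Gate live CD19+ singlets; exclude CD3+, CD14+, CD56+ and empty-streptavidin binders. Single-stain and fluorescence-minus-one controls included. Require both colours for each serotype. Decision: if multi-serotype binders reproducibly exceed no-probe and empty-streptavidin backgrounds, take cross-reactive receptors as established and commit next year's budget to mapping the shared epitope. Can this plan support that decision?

The decision requires that a cell binding several serotypes does so through its B-cell receptor, so the issue is what else could give that pattern. Several familiar artefacts are well covered. Separate assembly and biotin quenching limit exchange between probes, spinning removes large aggregates, and singlet and lineage gates remove most contaminating cells. Two colours per serotype reject fluorochrome-specific binders, while empty streptavidin identifies cells recognising the scaffold.

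Those controls leave open any binding to the polysaccharide itself by another molecule. All three probes carry terminal α2,3-linked sialic acid, and B cells express sialic-acid-binding lectins. CD22 strongly prefers α2,6 linkages, which makes it a lesser concern, but others, including Siglec-10, can recognise α2,3 linkages. Their individual interactions are weak and partly masked by the cell's own glycans. However, a large polysaccharide presents hundreds of repeats, further clustered by streptavidin, so weak contacts could add up to stable staining. Neither ice nor Fc block prevents this.

A cell binding that way would take up both colours of several serotypes and ignore empty streptavidin. It would exceed both backgrounds, and could do so reproducibly in all twenty donors. The shared sugar that motivates the hypothesis therefore also supplies an alternative with the same predicted result.

Scale makes this serious. B cells specific for a given capsule are expected to be rare, perhaps one in a thousand to one in tens of thousands, and cross-reactive cells would be a subset. If just 0.1% of B cells stained through lectins, they could equal or swamp that population. Titration would not establish which receptor was responsible.

Competition with free polysaccharide would not settle it either, because both kinds of binding should be blocked. Removing sialic acid is similarly ambiguous, since it could destroy real antibody epitopes along with lectin ligands. The discriminating test is whether the immunoglobulin retains the binding away from the original cell.

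As written, the plan can identify candidate cells but cannot establish cross-reactive receptors. I would sort multi-serotype binders from several donors, express a modest panel of their paired heavy and light chains in multivalent form, and test each serotype alongside irrelevant antibodies. Commit the mapping budget only if individual antibodies bind two or more serotypes.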